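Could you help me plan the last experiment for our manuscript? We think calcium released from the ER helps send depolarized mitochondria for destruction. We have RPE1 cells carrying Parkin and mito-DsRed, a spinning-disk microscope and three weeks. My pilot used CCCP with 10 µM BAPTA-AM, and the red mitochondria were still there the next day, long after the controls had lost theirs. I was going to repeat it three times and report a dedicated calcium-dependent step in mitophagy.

Spend the first week choosing your dose. At 10 µM, BAPTA-AM can halt autophagic turnover as a whole, so even a perfectly reproducible block would leave your claim untested.

**In week one, find a concentration that spares autophagy.** Plate sixteen wells per replicate to cover four chelator levels (vehicle, 2.5, 5 and 10 µM), with or without 10 µM CCCP, and with or without bafilomycin A1. Treat for 3 h, including bafilomycin at 200 nM for roughly the final two. Then lyse and probe for LC3.

After adjusting for loading, take LC3-II in each bafilomycin lane minus LC3-II in its partner lane. This is your flux. Two equally dark bands mean little turnover, however active the cells may seem from either band alone. Drop any concentration that lowers flux against vehicle, even if it gives your best images.

I would expect 5 µM to work, but the basis for that is slim. Look at the size and spread of your differences, since a noisy blot can hide real suppression behind a nonsignificant test.

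**In week two, measure clearance at that concentration.** Load the cells exactly as before, wash out both drugs after 3 h, and allow 21 h in fresh medium. Report the percentage of cells with more than five mitochondria left. Be prepared for a milder effect than in your pilot. If it disappears wherever flux is preserved, the chelator cannot carry your conclusion.

Include EGTA-AM at the same concentration. It captures calcium much more slowly, so a BAPTA-only effect would suggest a rapid, local signal, without ruling out off-target activity.

**In week three, locate and corroborate the effect.** Film the cells, watching for reduced perinuclear clustering despite normal fragmentation and Parkin arrival. To test your ER hypothesis independently, knock down all three IP3 receptors at once, because removing a single isoform can miss their contribution.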